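A low egg allergen reading seems to clear a biscuit, once corrected using a heavily dosed reference. But the assay can recover a much smaller fraction at trace levels, for reasons unknown, so the corrected figure may still be far too low.

Similarly, bacteria that recover from the oxidant diamide in broth seem sure to survive that dose on agar. They may form no colonies, probably because scattered cells cannot jointly consume it. Each prediction extends a calibration beyond the class that supplied it.

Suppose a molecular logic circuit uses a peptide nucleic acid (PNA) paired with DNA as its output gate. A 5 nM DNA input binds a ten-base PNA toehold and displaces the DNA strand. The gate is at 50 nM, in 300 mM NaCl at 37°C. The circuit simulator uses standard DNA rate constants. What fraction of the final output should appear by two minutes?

The prediction rests on constants from another kind of molecule, so it will make the new kind resemble the old.

| Case | Calibrated on | Applied to | Overestimate |
|---|---|---|---|
| Allergen | High levels | Traces | Recovery |
| Oxidant | Broth | Agar | Tolerated dose |
| Gate | DNA | PNA | Speed |

The simulator will show virtual completion, so a working gate could be scored as off.

The actual rate is a fact to learn about PNA. Under these conditions it rises through ten toehold bases, instead of saturating near six, and only approaches 10⁵ M⁻¹s⁻¹, compared with DNA's 10⁶. Expect at best about 45% output at two minutes, or about 16% at a cautious 3 × 10⁴. Keep all ten bases, allow 8 to 26 minutes for 90%, and give the simulator a rate fitted to an hour-long trace.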